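A hasty reader would count all the drug missing from a liver microsome incubation as metabolised. Hydrophobic drugs, however, also disappear without metabolism, and for unknown reasons this loss differs between preparations. Subtracting another preparation's control can invent or hide turnover. A composite total must be taken apart separately for each condition.

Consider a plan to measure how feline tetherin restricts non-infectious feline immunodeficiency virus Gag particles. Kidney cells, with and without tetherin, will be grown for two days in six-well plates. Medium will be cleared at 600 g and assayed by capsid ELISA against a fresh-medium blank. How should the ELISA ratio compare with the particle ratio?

Again one number pools several contributions, and whatever the blank omits is credited to the target. Particles correspond to metabolism and free capsid to background loss, although no mechanism is shared. If free capsid escapes tethering, the ELISA will understate restriction.

For HIV-1, restricted medium may hold mainly non-pelletable p24, turning roughly 20–40-fold into 5–8-fold. Evidence across laboratories is mixed, so the feline ratio is only a suspected lower bound. To test it, spin both media at 23,000 g for three hours, confirm recovery, and divide pellet antigen by input. Illustrative fractions of 0.8 without tetherin and 0.2 with it would turn sixfold into 6 × 0.8/0.2, or 24-fold, the figure to report.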